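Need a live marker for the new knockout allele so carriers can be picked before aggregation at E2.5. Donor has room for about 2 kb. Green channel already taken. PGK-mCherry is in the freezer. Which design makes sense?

First check when the embryo starts transcribing your gene strongly, ignoring maternal RNA, because a PGK reporter can follow its host's timing. If that's by eight cells, as for Pou5f1, I'd use PGK driving H2B-mScarlet-I with a short polyA, about 1.8 kb altogether. Your PGK-mCherry fits, but a brighter protein concentrated in nuclei is easier to score. CAG is stronger but won't fit.

At a later gene like Sox2, either may stay dark until the blastocyst. Host timing is only a guide, so check the first litters at E2.5 against PCR genotypes. Flank the cassette with FRT sites if it might disturb neighbouring genes.

Pass the marked allele through the father, since a carrier mother can load fluorescent protein into noncarriers too. If the signal comes up too late, aggregate blind, keep each aggregate separate, and pick the red ones before transfer, which may mean waiting until E4.5.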